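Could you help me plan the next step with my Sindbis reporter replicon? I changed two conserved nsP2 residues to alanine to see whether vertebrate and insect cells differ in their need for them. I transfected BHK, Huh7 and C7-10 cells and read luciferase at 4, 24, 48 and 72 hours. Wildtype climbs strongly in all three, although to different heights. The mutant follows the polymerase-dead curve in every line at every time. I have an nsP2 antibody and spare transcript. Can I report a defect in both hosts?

Yes, you can report that the mutant shows no detectable replication in any of these lines.

Host comparisons can mislead when a mutant gives signal in some cells, because wildtype revertants may have taken over there. That calls for sequencing the recovered RNA. Your mutant never rises above the dead control, so there is no amplified population to identify, and sequencing would mostly return leftover input. Go ahead with the ordinary follow-up, of which protein stability is the most important part.

1. Check the starting material. Confirm the complete plasmid sequence and run the transcript on a denaturing gel, so that a cloning error or degraded RNA is not blamed on the alanines.
2. Check delivery. The 4-hour mutant reading should exceed untransfected cells and resemble the dead control, which shows that the RNA entered and was translated, provided your reporter is expressed directly from the input. If it depends on the subgenomic promoter, cotransfect a control mRNA encoding a different reporter.
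3. Blot for nsP2 a few hours after transfection. Compare the mutant with the polymerase-dead construct, since wildtype makes extra protein by replicating. Look at both abundance and polyprotein processing.
4. If the bands are too faint, express the mutant and parental proteins from a nonreplicating construct. Block translation with cycloheximide and follow their decay against a loading control.
5. Plot each line separately with its own wildtype and dead controls. State the detection limit for each, because a line that amplifies wildtype less well leaves less room to see residual activity.

If the mutant protein is scarce or decays quickly, the defect may reflect poor folding or stability. If it accumulates and is processed normally, the results support a role for the residue pair in replication in both hosts. Single substitutions can then show whether one or both positions matter.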